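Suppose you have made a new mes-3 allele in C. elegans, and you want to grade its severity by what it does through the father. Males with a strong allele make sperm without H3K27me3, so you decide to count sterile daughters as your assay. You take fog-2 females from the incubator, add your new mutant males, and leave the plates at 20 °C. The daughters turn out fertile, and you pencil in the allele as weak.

But would a strong allele have looked any different? Possibly it would not. This sterility is said to appear only when the mother is both mes-3/+ and fem-2(ts), which makes the feminizing mutation part of the assay's sensitivity. There, even daughters with a functional copy mostly fail to breed. So feminize such mothers at 24 °C, mate and rear at 15 °C, and test your allele beside bn35 homozygous fathers and heterozygous controls. The maternal dependence is sparsely documented, so try bn35 with your original females too. Grade your allele only where bn35 causes sterility.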